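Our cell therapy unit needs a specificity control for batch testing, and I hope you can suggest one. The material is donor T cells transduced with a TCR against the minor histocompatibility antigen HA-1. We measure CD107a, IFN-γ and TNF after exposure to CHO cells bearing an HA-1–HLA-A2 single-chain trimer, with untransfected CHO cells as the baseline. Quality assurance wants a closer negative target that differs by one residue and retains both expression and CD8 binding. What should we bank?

The usual approach is to copy the published K66A hotspot mutation, but it may leave your receptor partly responsive, making good batches look nonspecific. Contacts mapped with other peptides are an uncertain guide. K66A can also cut surface expression even in a tethered construct, so a low response might merely reflect less ligand.

Start instead with V152E, counted along the mature heavy chain, in the HA-1 trimer. This change can silence receptors that tolerate other helix mutations. Evidence is limited to very few specificities, so qualify it with your product and include some alternative helix mutants if you can.

Expose the T cells to transient transfectants for roughly three hours, and keep only candidates that bring all three markers to your untransfected baseline. Derive high-expressing stable clones, match their HLA-A2 staining to your positive target, and retest before banking. Document CD8 function by showing that the mutation, in a nonstimulatory trimer, still augments a low dose of coexpressed wild-type agonist.

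Requalify the control whenever the TCR changes, and do not assume it works in another allele.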